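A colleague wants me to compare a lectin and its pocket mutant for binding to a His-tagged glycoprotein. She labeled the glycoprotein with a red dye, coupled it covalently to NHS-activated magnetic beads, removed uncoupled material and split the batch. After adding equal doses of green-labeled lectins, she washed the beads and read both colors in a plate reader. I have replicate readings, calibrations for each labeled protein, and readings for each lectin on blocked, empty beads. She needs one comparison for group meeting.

Can I simply divide green by red? That depends on whether the lectin could influence how much glycoprotein remains. The case to worry about is bait held on nickel or cobalt through its His tag, where imidazole washes remove some and a bound partner may improve retention. Division then erases part of the difference between variants.

Her glycoprotein has a His tag, but covalent bonds hold it on these beads. It stays attached with either lectin or with none. Differences in the amount remaining therefore come from dispensing or losing beads, which is exactly what I want a denominator to correct.

I will go ahead with the standard calculation. I will convert the signals to amounts using their respective calibrations, subtract each lectin's empty-bead value, and divide by the glycoprotein in that well. Then I will divide the mutant's value by the wild-type value within each replicate. Her slide will show those ratios and their spread, labeled as relative binding at the dose she used.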